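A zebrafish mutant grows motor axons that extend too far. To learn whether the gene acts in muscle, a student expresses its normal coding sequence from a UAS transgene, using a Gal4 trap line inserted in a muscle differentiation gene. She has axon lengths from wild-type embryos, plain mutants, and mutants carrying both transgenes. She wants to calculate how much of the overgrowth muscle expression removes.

Build up the expected length one change at a time. Plain mutants average M. The Gal4 insertion may disrupt its host gene, adding an amount e, so mutants carrying only the driver average D = M + e. Expression then removes r, giving R = M + e − r.

The obvious subtraction yields M − R = r − e, which is zero whenever rescue just cancels the insertion's harm. Subtracting from D isolates rescue: D − R = r. She should therefore measure mutant siblings carrying the same driver without the UAS transgene, and report D − R with its confidence interval.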